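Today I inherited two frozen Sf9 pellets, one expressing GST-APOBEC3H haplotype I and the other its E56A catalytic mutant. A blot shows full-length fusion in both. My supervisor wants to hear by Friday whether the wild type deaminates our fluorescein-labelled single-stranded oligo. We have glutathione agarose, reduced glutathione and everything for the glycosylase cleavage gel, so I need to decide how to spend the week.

I should run the reaction on the agarose itself, straight after washing, and leave the glutathione bottle shut. Eluting this particular fusion can wipe out its measurable activity, so a blank lane from soluble protein would give me no answer for Friday. The cause is unknown, and I can't count on hurrying or adding RNase to fix it. Bound enzyme also fades in the fridge, which puts lysis, capture and assay all on Wednesday, with mutant beads alongside. The elution loss hasn't been quantified, but I can look for it by testing equal amounts of bound and released protein.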